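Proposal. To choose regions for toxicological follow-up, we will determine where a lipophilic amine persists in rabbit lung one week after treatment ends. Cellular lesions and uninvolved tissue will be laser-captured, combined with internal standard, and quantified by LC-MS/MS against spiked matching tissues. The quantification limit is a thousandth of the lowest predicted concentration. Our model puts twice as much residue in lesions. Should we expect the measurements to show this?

Review. Sensitivity after a week's washout would be most readers' first question, but a thousandfold margin disposes of it.

My concern is that the reference compound bypasses sample preparation. An assay built that way can pass every acceptance test while missing much of the original analyte, and it need not miss equally in different materials.

The residue must withstand sectioning and dissection and then leave its binding sites, whereas the spike is simply pipetted in. Recovery from microdissected lesions can be roughly a quarter of that from lung, probably because of instability or incomplete extraction. That is no universal figure, but here it would turn a twofold excess into an apparent twofold deficit and send the pathologists to the wrong region.

The authors should expect a dependable ranking only after benchmarking each tissue against its own homogenates. I ask them to homogenize uninvolved lung and well-trimmed lesions from the same rabbits at the same necropsy. The geometric mean of the paired microdissected-to-homogenate ratios gives each tissue's factor, f. Follow-up regions should be chosen from the raw lesion-to-lung ratio × f(lung)/f(lesion), reported with an interval reflecting both factors.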